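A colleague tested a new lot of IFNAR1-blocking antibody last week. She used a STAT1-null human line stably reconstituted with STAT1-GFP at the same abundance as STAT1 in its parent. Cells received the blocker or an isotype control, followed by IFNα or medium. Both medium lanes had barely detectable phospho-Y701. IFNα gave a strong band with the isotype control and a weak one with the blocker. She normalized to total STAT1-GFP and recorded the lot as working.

Her conclusion is sound. The thing to check when reviewing a tagged STAT1 assay is how much of the protein the cells make. A transient transfection can push it far above normal, and in some settings that alone leads to Y701 phosphorylation with no input from the type I interferon receptor. Such a band would survive receptor blockade and could get a good antibody rejected. Untreated and receptor-knockout samples would then be needed to work out its source.

Here the fusion is stably expressed at the parental level, so the excess that causes the trouble is missing. Her quiet medium lanes agree with that. The strong band depends on added IFNα, and the isotype comparison ties its reduction to the blocking antibody.

There is no reason to rebuild the line or add a plasmid titration. She should report the normalized signal with blocker as a fraction of the normalized signal with isotype control, average that over her usual repeats, and release the lot for use.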